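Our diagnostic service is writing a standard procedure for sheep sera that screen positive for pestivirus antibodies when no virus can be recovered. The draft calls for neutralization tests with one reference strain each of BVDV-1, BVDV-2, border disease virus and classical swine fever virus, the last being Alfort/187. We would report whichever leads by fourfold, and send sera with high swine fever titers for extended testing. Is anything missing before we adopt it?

The extended testing comes too late. Sheep infected with a CSFV-related ovine pestivirus can have low titers to genotype 1 classical swine fever virus (CSFV), moderate titers to border disease virus (BDV) and very high titers to genotype 2 CSFV. Since Alfort/187 is genotype 1, your draft would often report such animals as BDV and never trigger the follow-up. I would rewrite it as follows.

**Panel.** Test every serum against both CSFV genotypes in the initial run, using an approved laboratory. Retain Alfort/187 and preferably add two genotype 2 strains, such as Diepholz and Catalonia01, since even these can disagree severalfold. Include BVDV-1, BVDV-2 and two BDV strains, one of them local. Add the ovine virus whenever it can be sourced.

**Titration.** Run all viruses together and dilute until each endpoint is reached. A series that stops early can turn a large difference into a tie.

**Calculation.** Represent each species by its maximum titer for that serum. Never average genotypes, because the weak one would drag down the informative one. Divide the largest species value by the second largest. At four or above, name the closest panel member, and otherwise record the serum as indeterminate. Require consistent results within a submission.

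**Reporting.** Issue "probable BDV" only when BDV outranks genotype 2 CSFV as well. Issue "suspected CSFV-related pestivirus" when genotype 2 is at least four times both BDV and BVDV, regardless of genotype 1. Refer those cases to the veterinary authority for CSFV exclusion, as high titers alone do not establish swine fever.

**Confirmation.** A CSFV E2 blocking ELISA adds support but detects antibodies to both viruses. Request subsequent placentas, fetuses or weak lambs for RNA sequencing, since CSFV PCR in the 5′ untranslated region may also react with both.

State in the procedure that the supporting evidence is narrow and specificity is unmeasured. Check it locally with sera from sequence-confirmed BDV and BVDV infections.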